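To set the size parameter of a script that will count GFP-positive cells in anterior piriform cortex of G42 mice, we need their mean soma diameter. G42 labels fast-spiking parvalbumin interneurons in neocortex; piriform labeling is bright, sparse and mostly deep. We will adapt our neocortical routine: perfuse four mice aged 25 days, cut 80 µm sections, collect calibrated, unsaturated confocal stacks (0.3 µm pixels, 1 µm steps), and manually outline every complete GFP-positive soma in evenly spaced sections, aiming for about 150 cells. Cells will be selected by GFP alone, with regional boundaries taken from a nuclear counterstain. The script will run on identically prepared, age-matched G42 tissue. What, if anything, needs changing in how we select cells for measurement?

The main question about selecting by GFP alone is whether the line labels the same cells in piriform cortex as in neocortex. It may not, since transgene expression can vary by region, and bright, sparse, deep labeling does not establish parvalbumin expression or fast spiking. However, the script will count GFP-positive cells, and the calibration measures GFP-positive cells from the same region, line, age and preparation. Their identity does not enter the calculation. Adding a parvalbumin criterion could actually exclude cells that the script must find.

Requiring complete somata deserves a closer look, because larger cells are more likely to be cut at a section face. In an 80 µm section, a 12 µm soma has 68 µm of permissible center positions, while a 20 µm soma has 60 µm. For an illustrative mean of 15 µm and standard deviation of 3 µm, this lowers the measured mean by about 0.15 µm. That is half a pixel, and admitting cut cells would introduce its own downward bias.

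Optical selection also seems unlikely to matter. Such a soma spans about 50 pixels and, before any shrinkage, 15 planes. Bright, unsaturated labeling should give clear outlines, and sparseness limits merging. Any shrinkage will be shared by the identically prepared tissue used for counting.

The concentration of cells at depth raises the possibility of including neighboring endopiriform cells or overrepresenting one layer. The nuclear counterstain supplies boundaries independent of GFP, however, and measuring every complete soma in evenly spaced sections represents the layers roughly as the script will encounter them.

Finally, 150 cells with the spread assumed above give a standard error near 0.25 µm. Even with a standard deviation of 1 µm between animals, four mice would put the overall uncertainty near 0.6 µm, or 4%. This is small beside the cell-to-cell variation that the script must already tolerate.

The selection rule matches the population to be counted, and its likely biases are too small to affect the size setting. I recommend proceeding as planned, with no change to cell selection.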